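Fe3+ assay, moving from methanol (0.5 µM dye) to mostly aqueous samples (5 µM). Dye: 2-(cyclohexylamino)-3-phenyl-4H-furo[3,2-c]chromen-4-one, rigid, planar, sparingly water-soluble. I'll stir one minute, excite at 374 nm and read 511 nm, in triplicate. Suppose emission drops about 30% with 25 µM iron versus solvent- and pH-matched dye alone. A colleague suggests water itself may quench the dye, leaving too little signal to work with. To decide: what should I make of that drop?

This dye emits from a conjugated furocoumarin core bearing an amino donor. Its rigid framework limits the motions that would otherwise dissipate excitation energy as heat. Fe3+ is paramagnetic and a good electron acceptor, so when it associates with the dye it can provide a nonradiative route back to the ground state. The assay reads the fraction of emission lost relative to the same dye without iron.

Water can lower the brightness of such dyes through hydrogen bonding and by stabilizing charge-transfer states. To spoil this assay, however, it would have to push the dye-only signal so close to the blank that a further decrease disappeared into noise. Methanol is already protic, and the dye works there at 0.5 µM. The aqueous version uses ten times as much, which roughly offsets even a tenfold loss of brightness per molecule. More directly, the comparison already gives a measurable 30% decrease, so there is emission left to quench.

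Water also cannot account for the difference between the two samples. Both have the same solvent composition and pH, so whatever it does to the dye is already included in the reference reading. If water cut both signals to a fifth, for example, readings of 100 and 70 would become 20 and 14, and the drop would still be 30%.

I should read the drop as a real iron-dependent quenching response under the aqueous conditions. With 25 µM Fe3+, five equivalents relative to the dye, about 70% of the emission remains, giving an F0/F of about 1.4. I'll report the mean and spread of the triplicates and go ahead with 5 µM dye, exciting at 374 nm and reading at 511 nm. To convert sample readings into concentrations, I'll run an iron series in the same aqueous mixture with the same one-minute stirring time.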